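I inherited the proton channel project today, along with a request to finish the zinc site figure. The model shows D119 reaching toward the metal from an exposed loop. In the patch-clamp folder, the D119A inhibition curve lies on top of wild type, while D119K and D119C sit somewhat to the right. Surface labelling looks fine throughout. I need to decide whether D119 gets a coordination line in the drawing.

I won't draw that line yet. Zinc inhibits just as well without the carboxylate, so I should doubt the loop. The shifted curves are tempting, but lysine could act from farther away and cysteine could make its own new contact.

I'll mutate the neighbouring candidates and seek a zinc-bound structure. Some sites survive losing a ligand, and reports are mixed, so I need actual distances to check my suspicion. Meanwhile, my legend will say, "The D119 side chain is unnecessary for inhibition, and its predicted contact is uncertain."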